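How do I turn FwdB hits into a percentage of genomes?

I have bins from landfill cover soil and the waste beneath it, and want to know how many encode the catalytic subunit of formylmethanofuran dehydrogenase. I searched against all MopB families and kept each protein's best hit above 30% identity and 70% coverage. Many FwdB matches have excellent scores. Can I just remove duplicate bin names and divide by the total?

That division is right only after you have inspected the metal-binding residue of each hit, excellent scores included. FwdB has a relative, FhcB, that serves as a scaffold and carries no cofactor. Overall similarity barely registers the missing ligand, so FhcB can be labeled FwdB even when your database contains both. The same thing puts complex I Nqo3/NuoG among cytoplasmic formate dehydrogenases.

Go back to the contigs and translate the full genes, watching for selenocysteine codons mistaken for stops. Build an alignment with characterized FwdB and FhcB, and map the metal ligand onto it from an FwdB structure. A sequence passes if it has cysteine or selenocysteine at that exact position. It fails if it aligns well and has neither. Fragments and uncertain alignments are unresolved. See whether a tree and the surrounding genes agree.

Now count bins with at least one passing sequence and divide by all bins, then repeat with unresolved sequences included. There is no established error rate to borrow, so report your own excluded fraction. Passing does not demonstrate activity.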